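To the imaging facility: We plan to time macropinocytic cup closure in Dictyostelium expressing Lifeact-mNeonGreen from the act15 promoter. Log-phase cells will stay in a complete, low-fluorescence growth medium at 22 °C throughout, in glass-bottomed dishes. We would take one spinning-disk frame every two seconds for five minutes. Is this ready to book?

Glow from the medium is the usual obstacle in these movies, but your low-fluorescence formulation deals with that. I also considered whether your cells change state before imaging, since a tag that persists in one state may be lost in another.

Your fusion leaves mNeonGreen's C-terminus free, and such constructs can fade badly in slugs, perhaps because developing cells degrade them. That would make actin structures hard to follow. It requires development, however, and your cells are fed until the last frame. Lifeact works in either orientation during growth, so book the session as planned.

The loss concerns multicellular stages, and reports from different labs are mixed, so check slug brightness against growing cells if you ever take up that work. There you would put mNeonGreen first, or use Achilles where the fluorophore must come last or stand alone. For these cups, bring the Lifeact-mNeonGreen cells you have.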